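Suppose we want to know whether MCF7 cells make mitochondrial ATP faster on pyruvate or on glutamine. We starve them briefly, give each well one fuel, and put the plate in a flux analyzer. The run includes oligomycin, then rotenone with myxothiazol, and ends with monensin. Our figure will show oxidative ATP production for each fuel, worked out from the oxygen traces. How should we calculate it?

Now, you may remember that these cells, given no sugar, can go on acidifying the medium after respiratory inhibitors and monensin. That matters when you turn acid into a glycolytic capacity, or into an index built on one. But look at what we are plotting. It comes from oxygen consumption, so the acid signal never enters the arithmetic. We therefore proceed in the ordinary way. Use the oligomycin response to find the respiration coupled to ATP synthesis, apply the standard ATP yields per oxygen for each fuel, and compare the rates.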